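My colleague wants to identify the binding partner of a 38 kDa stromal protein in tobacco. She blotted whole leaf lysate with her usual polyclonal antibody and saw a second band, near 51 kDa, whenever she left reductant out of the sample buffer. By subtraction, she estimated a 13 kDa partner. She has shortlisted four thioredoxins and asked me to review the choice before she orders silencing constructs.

The shortlist is premature, because the band may be the Rubisco large subunit. This abundant protein can give extra nonspecific signal without reductant, so neither the clean reduced lane nor the matching mass establishes a complex. She should overlay the blot on a total protein stain and provisionally call the band background if it matches Rubisco in position and shape. The effect is only thinly documented, so she should test unreduced lysate from a target knockout, or deplete Rubisco. Constructs can wait until she has shown that the band contains her protein.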